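What does filter paper have in common with plastic tubing? An enzyme that cuts and rejoins sugar chains can seem far less active on paper than on dissolved substrates. Percent-level albumin narrows the gap, probably by keeping the enzyme from lodging on fibres where it reaches few chains.

Now put the dye indocyanine green in narrow PTFE tubing and image it with a photoacoustic scanner. You may see a ring where you expected a disc, and a spectrum shifted to longer wavelengths, probably because dye gathers on the wall. In each case, a solid seems to capture molecules that we still interpret as free.

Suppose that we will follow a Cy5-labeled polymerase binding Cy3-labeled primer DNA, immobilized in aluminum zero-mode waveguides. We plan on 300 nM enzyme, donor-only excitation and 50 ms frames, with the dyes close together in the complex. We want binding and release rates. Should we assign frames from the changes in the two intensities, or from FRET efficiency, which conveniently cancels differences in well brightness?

The waveguide is our fibre or tube, and the polymerase is what it might capture. Which way would we err? The paper loses activity, but the tube gains signal at its wall, and we are nearer the tube. In a protein–RNA system, adsorbed protein lifts the acceptor without lowering the donor, even when only the donor is excited. If polymerase does so, efficiency will report false arrivals and conceal real departures. Check for acceptor drift against an unmoving donor.

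So use the intensity changes, in a way that insists on a donor drop. After background and bleed-through correction, throw out donor blinks and bleaching. Find D0, the median upper donor plateau of each trace, and compute A × (D − D0)² from the acceptor A and donor D. This score grows with brightness cubed, so give every trace its own threshold between baseline and anticorrelated events. Before fitting rates, overlay your calls on both channels and confirm that acceptor-only excursions remain unbound.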